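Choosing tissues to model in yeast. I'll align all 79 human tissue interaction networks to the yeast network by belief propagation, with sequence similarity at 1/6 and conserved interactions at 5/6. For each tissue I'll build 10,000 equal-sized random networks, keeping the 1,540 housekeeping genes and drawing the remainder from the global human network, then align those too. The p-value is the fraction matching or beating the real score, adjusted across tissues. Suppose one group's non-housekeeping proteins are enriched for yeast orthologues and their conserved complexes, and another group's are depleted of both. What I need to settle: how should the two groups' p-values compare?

I have the same 1,540 housekeeping genes in every real and random network, so their contribution is largely shared and the comparison turns on the remainder. As a rough illustration, if I draw 3,000 other proteins and a fifth have yeast orthologues, I expect 600, give or take about 20. A 10% enrichment or depletion shifts that by 60, or about three standard deviations, so modest differences could register.

Could the housekeeping core use up the available yeast partners? Yeast has about 6,000 proteins, and although only some have human counterparts, 1,540 genes should leave plenty of conserved proteins and interactions unmatched. Redundant paralogues will dampen the gains, but extra conserved complexes should still raise the score.

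I also wonder whether the 1/6 to 5/6 weighting decides the outcome. To reverse the groups, sequence similarity and conserved interactions would have to pull in opposite directions. Here one group is enriched for both and the other depleted of both, and I score real and random networks identically. Reweighting might shuffle close neighbours or borderline calls, but it should preserve the contrast.

My resolution runs out at about 0.0001, which becomes roughly 0.008 after Bonferroni adjustment across 79 tissues. That is enough for significance, although strongly enriched tissues may tie at the floor.

I therefore expect the enriched group to have much smaller p-values, significant where the enrichment is substantial, because few random networks will match their scores. The depleted group should have large p-values, approaching 1, because most random networks will beat them. I would choose from the enriched group, separating ties by standardised distance above the random mean.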